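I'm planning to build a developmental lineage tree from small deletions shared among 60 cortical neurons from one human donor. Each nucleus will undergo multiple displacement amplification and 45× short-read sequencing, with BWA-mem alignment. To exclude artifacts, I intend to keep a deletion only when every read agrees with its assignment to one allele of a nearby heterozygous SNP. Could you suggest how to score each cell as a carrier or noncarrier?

A hasty tree could mistake carriers for noncarriers. In such data, demanding complete agreement discards about 30% of known, phaseable germline deletions, though the somatic loss isn't established. Score inherited deletions in a few neurons twice, first with your rule, then permitting one reference-looking read on the deletion haplotype and no deletion reads on the other. Expect about half as many misses, but more false calls. If recovery improves substantially, permit that read and set each neuron's minimum read support to hold estimated false discoveries below 10%. If your rule loses little, keep it.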